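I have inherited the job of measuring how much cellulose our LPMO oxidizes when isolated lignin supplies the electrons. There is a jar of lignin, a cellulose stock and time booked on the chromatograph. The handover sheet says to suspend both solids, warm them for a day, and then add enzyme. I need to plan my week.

That day without enzyme catches my eye, because I have no second donor to fall back on. I might expect it to build up electron-carrying phenolics, but it can leave less oxidized sugar even in an unopened tube. I will therefore wet the lignin only when cellulose and enzyme can go in with it.

Reports are few and conflicting, so I will also follow the sheet in parallel replicates, matching the time with enzyme. Its schedule stays only if my blank-corrected peak areas give a held-to-fresh ratio of roughly one or better.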